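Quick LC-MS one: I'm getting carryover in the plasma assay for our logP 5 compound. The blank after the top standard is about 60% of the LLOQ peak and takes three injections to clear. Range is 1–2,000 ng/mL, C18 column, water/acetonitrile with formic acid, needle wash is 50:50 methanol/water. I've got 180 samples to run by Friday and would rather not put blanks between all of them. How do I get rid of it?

Your needle wash is the likeliest cause, since 50:50 methanol/water is too weak for a logP 5 compound. Switch to equal parts acetonitrile, methanol, isopropanol and water with 0.1–0.5% formic acid. Prime thoroughly, wash for 10–15 seconds before and after injection, and include the needle interior and seat if your autosampler allows. Finish with a weak rinse to protect peak shape. You only need a little over a threefold drop to get under the usual limit of 20% of the LLOQ.

If that isn't enough, the column is next. Inject the top standard, then run the gradient again without an injection or valve switch. A peak in that run points to the column, while a clean run followed by a dirty blank points to the autosampler.

For the column, replace the guard and hold at 95–100% organic for five to ten column volumes. Two or three quick cycles between high and low organic often clear more than one long hold, and 10–20% isopropanol in the acetonitrile helps if pressure allows. For autosampler carryover that survives the new wash, replace the rotor seal and needle seat, and remake any poorly seated fittings.

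Test the fix with three pairs of top standard and blank before committing samples, and record the change if the method is validated.

If you run out of time, cap the curve at 500 ng/mL, which should bring carryover to about 15% of the LLOQ. Dilute higher samples in blank plasma and include dilution QCs. Alternatively, raise the LLOQ to 5 ng/mL if your late time points allow it.

Either way, you don't need blanks everywhere. Your carryover is about 0.03%, so it only matters when a sample follows one several hundred times higher. Order samples from low to high expected concentration, put three blanks after the top standard, high QCs and each profile's peak samples, and reinject any low sample that followed a very high one.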